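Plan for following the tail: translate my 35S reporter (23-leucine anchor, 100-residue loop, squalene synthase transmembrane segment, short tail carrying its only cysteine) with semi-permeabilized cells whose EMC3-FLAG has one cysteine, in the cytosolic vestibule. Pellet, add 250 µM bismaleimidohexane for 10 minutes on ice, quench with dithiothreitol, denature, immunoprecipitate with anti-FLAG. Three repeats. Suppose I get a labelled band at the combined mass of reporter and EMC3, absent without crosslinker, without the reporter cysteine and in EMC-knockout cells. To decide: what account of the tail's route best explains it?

The band requires a radiolabelled chain to be covalently attached to FLAG-tagged EMC3, since noncovalent partners are lost on denaturation. Bismaleimidohexane joins thiols up to roughly 13 Å apart, and each protein offers only one. Its mass and its dependence on crosslinker and reporter cysteine therefore place the tail at the cytosolic vestibule. The knockout adds less, because it also removes the immunoprecipitation target. Crosslinking after lysis is not a credible source, as dithiothreitol destroys the remaining maleimide beforehand.

One alternative is chance collision, since the anchor holds the reporter in the same membrane as EMC. If the tail used another route entirely, such encounters could give a faint band. To account for a clear adduct, however, they would have to bring one particular thiol into a recessed site during a short reaction on ice, before either cysteine was capped by a separate crosslinker molecule. Specific engagement is more likely, especially as the squalene synthase segment is an established EMC substrate.

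Another possibility is that the trapped tails are stalled rather than about to cross. Crosslinking does favour lingering molecules, and tails already in the lumen cannot reach this cysteine, so band intensity does not measure flux. Yet a separate dead-end route is not needed to explain a tail at the entrance of the insertase known to handle its adjoining segment. The timing also fits, because a terminal segment with a short tail is still largely inside the ribosome when translation ends.

The best account is that the 23-leucine anchor inserts first and tethers the reporter, leaving the loop in the cytosol. After release from the ribosome, the squalene synthase segment engages EMC, and its tail enters the cytosolic vestibule beside EMC3. The tail then crosses by way of EMC3's hydrophilic groove into the lumen as the segment enters the bilayer. The band captures the intermediate before crossing, while the crossing itself is inferred.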